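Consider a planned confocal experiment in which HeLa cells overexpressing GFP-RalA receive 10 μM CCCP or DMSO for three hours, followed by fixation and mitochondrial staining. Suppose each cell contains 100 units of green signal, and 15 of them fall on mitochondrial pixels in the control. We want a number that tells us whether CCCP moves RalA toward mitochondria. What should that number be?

Overlap equals green signal inside the mitochondrial mask divided by total green signal, here 15/100. Move 40 units from distant cytoplasm onto the mask, and it becomes 55/100. Move them just beside the mask, and it remains 15/100.

After CCCP, RalA mainly forms puncta beside mitochondria, which is the second geometry. Detecting it requires widening the unit of comparison from a shared pixel to a shared neighbourhood.

Therefore, inspect images and line profiles for each treatment, reserving overlap for coincident peaks. Expect offset peaks here, and score both CCCP and DMSO by sliding-window proximity.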